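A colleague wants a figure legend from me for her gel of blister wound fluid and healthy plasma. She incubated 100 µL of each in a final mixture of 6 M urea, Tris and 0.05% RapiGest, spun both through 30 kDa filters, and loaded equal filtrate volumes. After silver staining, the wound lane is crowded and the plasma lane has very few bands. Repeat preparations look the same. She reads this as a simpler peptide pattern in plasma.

Could the thin lane be an extraction problem? That worry arises when fluid is filtered in urea alone, which recovers peptides poorly and calls for re-extraction with RapiGest or trifluoroacetic acid. Her mixture already contained 0.05% RapiGest before the spin, and both fluids were treated alike, so there is no missing additive to supply. Healthy plasma is also expected to yield several times fewer peptides than wound fluid. I'll accept her reading and write that plasma showed fewer peptide bands under identical extraction and loading, with the buffer stated in the legend.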